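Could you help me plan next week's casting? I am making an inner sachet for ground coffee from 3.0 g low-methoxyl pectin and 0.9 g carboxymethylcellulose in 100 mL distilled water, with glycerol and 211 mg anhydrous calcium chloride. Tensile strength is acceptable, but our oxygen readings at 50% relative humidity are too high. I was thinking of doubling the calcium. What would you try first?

Keep your 1.9 mmol of calcium, but supply it as 354 mg anhydrous calcium propionate. Doubling the dose risks cracking and leaves the acidity uncorrected. Chloride brings this sort of blend to roughly pH 3.5, where half of pectin's acid groups lack the charge needed to bind calcium. Propionate brings it to around 4.8, and the extra binding sites probably explain its better oxygen barrier.

On the first day, prepare your polymers and glycerol in 75 mL of the water. Dissolve the salt in the remaining 25 mL and feed it in at 75 °C with brisk mixing. Stir for 30 minutes, cool, and confirm a pH between 4.4 and 5.0. The mixture will be thicker, so draw it down with a 1.2 mm blade gap if necessary. Give it 18 hours at 40 °C, alongside your original formulation.

Then condition and test replicates of both at 50% humidity, comparing permeance times thickness. This check matters because experience elsewhere is mixed, and both glycerol and moisture weaken the barrier and may alter the gain.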